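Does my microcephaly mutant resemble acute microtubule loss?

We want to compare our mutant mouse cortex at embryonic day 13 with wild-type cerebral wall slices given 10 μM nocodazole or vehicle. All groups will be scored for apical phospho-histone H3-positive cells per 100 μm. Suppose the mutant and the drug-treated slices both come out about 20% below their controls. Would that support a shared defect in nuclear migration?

You could be matching your mutant to a change in shape. That treatment lengthens the apical surface of such slices about 1.2–1.3-fold, enough to produce your entire drop with mitotic number unchanged. Outcomes vary by lab, so trace the surface between the same landmarks in your counted sections, matching treated and vehicle littermates. If it is longer, a workable correction is treated density × (treated length ÷ vehicle length). This handles only one axis, so a small residual deficit alone doesn't show impaired migration. Make the comparison with your mutant after correcting.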